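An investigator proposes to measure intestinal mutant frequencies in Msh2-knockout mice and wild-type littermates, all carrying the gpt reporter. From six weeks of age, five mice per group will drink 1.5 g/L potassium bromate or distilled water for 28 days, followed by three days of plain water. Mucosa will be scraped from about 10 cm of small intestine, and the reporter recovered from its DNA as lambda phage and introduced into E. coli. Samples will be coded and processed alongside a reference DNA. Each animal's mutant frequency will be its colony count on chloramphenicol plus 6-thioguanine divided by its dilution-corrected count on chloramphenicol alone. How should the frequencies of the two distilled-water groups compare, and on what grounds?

Let's start with where the mutations arise. Crypt stem cells divide roughly daily, and without Msh2, replication mismatches and slippage errors escape repair. By sampling, these have accumulated through development and about ten weeks of life. Mucosal turnover takes only three to five days, but mutant stem cells keep replacing the shed cells. As rough estimates, we might expect five to ten mutants per million reporters in wild types and a hundred or more in knockouts.

Could a few expanded clones fake that gap? Ten centimetres contains roughly a few hundred thousand crypts, and each cell carries on the order of a hundred reporter copies. One fully mutant crypt therefore contributes only a few mutant copies per hundred million, so we would need thousands of crypts to explain the excess. An early embryonic mutation could produce such a jackpot in an occasional mouse, but hardly across five. Ordinary clonal growth also multiplies nonmutant copies, leaving the expected fraction unchanged.

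Could selection distort things? Mismatch-repair-deficient cells tolerate 6-thioguanine, but here the drug meets only the same E. coli host for both groups. Recovery differences divide out through the chloramphenicol count, and even a hundred mutants per million is far from saturation.

We should therefore see a clearly higher frequency in the water-drinking knockouts, roughly tenfold to a few tens of times higher, because spontaneous replication errors go unrepaired. Sequencing should show mainly single-base frameshifts in repeats and transitions, and could check any outlier for clonality.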